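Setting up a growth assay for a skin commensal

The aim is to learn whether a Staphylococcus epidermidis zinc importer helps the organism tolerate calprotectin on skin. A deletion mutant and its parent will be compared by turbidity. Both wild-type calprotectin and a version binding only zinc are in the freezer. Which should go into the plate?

Most people would reach for the zinc-only version because it looks more specific. However, it creates a different metal environment. In S. aureus Newman, it gives an adcA importer mutant a growth defect that is undetectable with wild-type protein in the same assay. Whether S. epidermidis shares this behavior isn't established.

Grow mutant and parent across several wild-type doses, normalize each to its protein-free turbidity, and compare them dose by dose. Describe any zinc-only result as applying to that variant. For your question about skin, thaw the wild-type protein.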